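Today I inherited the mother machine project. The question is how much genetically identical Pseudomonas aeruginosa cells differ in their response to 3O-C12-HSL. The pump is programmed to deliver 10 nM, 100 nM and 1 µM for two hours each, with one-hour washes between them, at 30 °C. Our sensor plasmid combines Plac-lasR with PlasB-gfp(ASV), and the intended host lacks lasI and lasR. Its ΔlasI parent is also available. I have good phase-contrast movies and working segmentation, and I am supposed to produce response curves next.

Before touching the pump, I need a cell that can sense the signal. Deleting chromosomal lasR looks tidy, but the plasmid's lac-driven copy may contribute no detectable activity in this host. I will therefore plan around the ΔlasI parent. On day one, both strains, carrying the sensor, get six hours with either solvent or 1 µM signal. A response confined to the parent means the chromosome is providing LasR. If we ever need the deletion, I must express lasR from a promoter shown to work here and retest.

The washes worry me next. ASV-tagged GFP can take about six hours to decay by half, and cells may stay bright for hours after signal is removed. Each pulse would inherit light from the previous one. I will give each dose its own uninduced exponential cells.

To learn our timescale, I will flush induced cells with nutrient-free, signal-free buffer and fit their fluorescence to F(t) = A·exp(−kt) + background. That gives a half-life of ln(2)/k. Cells growing at rate µ with steady production should close half the gap to their final brightness every ln(2)/(k + µ). Movies will last at least six hours, with the endpoint chosen from both weak and strong induction. Otherwise I might count late responders as nonresponders.

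I also have no grounds for calling 1 µM the maximum. Some setups saturate at tens of nanomolar, while others are only halfway at several hundred. My pilot will include solvent alone and roughly threefold steps from 1 nM through 10 µM, extended if the curve is still climbing. After confirming the plateau, I will cluster doses around the midpoint.

For every dose I will extract intensity, fraction ON and division time. The fraction tops out before intensity does, and slower growth leaves GFP less diluted.

These problems do not appear in every lab, so I will rely on my own preliminary runs.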